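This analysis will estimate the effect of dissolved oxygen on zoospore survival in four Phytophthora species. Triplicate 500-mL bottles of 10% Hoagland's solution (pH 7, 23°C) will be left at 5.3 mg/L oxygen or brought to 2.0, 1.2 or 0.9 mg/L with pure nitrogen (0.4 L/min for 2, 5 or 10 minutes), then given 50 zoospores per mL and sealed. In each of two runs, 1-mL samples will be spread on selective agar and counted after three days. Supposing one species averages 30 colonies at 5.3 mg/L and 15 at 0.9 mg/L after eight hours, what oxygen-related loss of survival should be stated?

The result will be stated as a 50% loss of survival at 0.9 mg/L oxygen relative to 5.3 mg/L after eight hours, with a confidence interval based on replicate bottles and allowing for run. Of about 50 zoospores plated, 60% formed colonies in the control and 30% at low oxygen, so the comparison is 15 against 30.

Harm from the nitrogen itself is not a credible explanation. The gas is inert at this pressure and already makes up 78% of air, so sparging raises its dissolved level only modestly. Bubbling also ends before the zoospores are added, which spares them any shear. The halving will therefore be attributed to low oxygen.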